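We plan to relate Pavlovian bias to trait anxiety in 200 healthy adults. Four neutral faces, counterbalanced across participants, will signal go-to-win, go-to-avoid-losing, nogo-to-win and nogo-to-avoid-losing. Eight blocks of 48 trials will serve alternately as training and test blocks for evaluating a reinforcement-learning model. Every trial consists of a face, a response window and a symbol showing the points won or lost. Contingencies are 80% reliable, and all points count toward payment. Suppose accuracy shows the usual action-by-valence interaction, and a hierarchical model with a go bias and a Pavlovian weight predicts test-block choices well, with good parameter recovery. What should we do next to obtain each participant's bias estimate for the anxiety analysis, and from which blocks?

Start with what a participant experiences. A face appears, they press or withhold, and they see the points won or lost. That happens 384 times, about 96 times per face, and every outcome can change what they do next.

Does anything change when they enter a test block? If feedback disappeared or points stopped counting, those choices might reflect a different process, and pooling would be questionable. Here, every trial has feedback and counts toward payment. Training and test are labels used by the analyst, and the participant learns straight through both.

Now consider what reaches the model. Keeping only the training blocks would discard half the choices, and skipping the intervening outcomes would also misrepresent the learning history. Keeping only the test blocks would lose the earliest trials, when instrumental values are weak and Pavlovian influences may be especially visible. Either choice makes individual estimates noisier, which tends to weaken a correlation with anxiety.

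Would reusing the test blocks be circular? They have already done their job of checking prediction, and anxiety played no part in that check. You simply cannot report the final fit as held-out performance. Anxious people might read neutral faces as threatening, but counterbalancing keeps any particular face from being tied to one condition. A general tendency to press has its own parameter, and good recovery suggests that the model can distinguish it from the Pavlovian weight.

Finally, the estimates enter the anxiety analysis. Hierarchical fitting pulls poorly measured people toward the group mean, so treating their weights as exact would misstate the evidence.

Refit the same hierarchical model to all eight blocks in their original order, carrying learned values across block boundaries, and take each participant's posterior Pavlovian weight as the bias estimate. As the one precaution, estimate the anxiety slope within that hierarchy so that individual uncertainty carries through. I am confident that this is the right use of the data, although it does not promise an association.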